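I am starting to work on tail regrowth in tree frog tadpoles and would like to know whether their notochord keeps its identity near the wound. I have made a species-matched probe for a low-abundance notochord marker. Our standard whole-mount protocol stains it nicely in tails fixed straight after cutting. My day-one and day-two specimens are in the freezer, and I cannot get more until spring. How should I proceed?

A quick run could report loss of notochord identity when the marker is merely out of reach. Your successful specimens had exposed notochords, while the stored ones have probably healed over and will admit reagents poorly.

Spend a few healed specimens on setting conditions before committing the rest. Borrow the Xenopus schedule of 15 minutes in proteinase K, 10 minutes for every wash in PBS with 0.2% Tween, and about 24 hours in BM Purple with levamisole. Evidence for it is thin even in Xenopus, so let your own pilot decide. Begin with 10 µg/mL enzyme at room temperature and adjust until the covered notochord stains while the tissue at the tip holds together. Do not give up on a blank specimen after a few hours, but do stop if its sense control darkens.

Add freshly cut tails to confirm that the reagents work. Reserve unstained specimens from each day for hybridization on sections, which can verify any apparent loss. Fainter whole mounts alone will not establish reduced expression.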